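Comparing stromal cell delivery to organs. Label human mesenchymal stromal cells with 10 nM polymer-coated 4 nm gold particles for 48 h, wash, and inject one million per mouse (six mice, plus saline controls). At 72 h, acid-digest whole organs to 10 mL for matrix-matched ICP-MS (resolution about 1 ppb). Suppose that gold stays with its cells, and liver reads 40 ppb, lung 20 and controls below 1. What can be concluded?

Each cell spends two days taking gold into endosomes, is harvested and injected, and, assuming intravenous delivery, meets the lung capillaries within seconds. Over three days it may stay, move on or die. Division would split its gold between daughters without changing the organ total, so the signal tracks the cells originally injected. Death followed by transfer of gold to liver macrophages would ordinarily complicate this, but the supposition that gold stays with its cells excludes that.

The labelled cells are then digested among vastly more mouse cells, which raises the question of masking. However, digestion destroys cell identity, mouse tissue contains essentially no gold, and matrix matching corrects for signal suppression. Background below 1 ppb is under 5% of the lung reading, and an error of 1 ppb in each reading would move the ratio only between about 1.9 and 2.2. Erasing the difference would require a twofold bias between organs, which is implausible here.

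The liver therefore holds about 400 ng of gold and the lung about 200 ng, indicating roughly twice as many of the injected cells in the liver at 72 h. This comparison is per whole organ and does not establish viability. Absolute cell numbers would require the gold content per cell, measured in an aliquot of the injected suspension.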